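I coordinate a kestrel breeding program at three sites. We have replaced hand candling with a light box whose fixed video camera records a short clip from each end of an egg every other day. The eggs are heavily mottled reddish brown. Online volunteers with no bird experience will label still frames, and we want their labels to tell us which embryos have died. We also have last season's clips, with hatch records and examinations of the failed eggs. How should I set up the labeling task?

Build the task around the edge of the air cell. Asking whether vessels are visible is tempting, but mottling can conceal vessels and blood rings in video frames just as in photographs. Volunteers would then label living embryos dead. The air-cell edge is a larger feature that stays crisp in life and blurs as the contents decompose.

1. Extract a focused frame from each end of the egg. Assemble reference frames by incubation age from last season's eggs of known status.

2. Display this instruction: "Find the bright space at the blunt end. Choose ALIVE if it meets the dark contents along a crisp, smooth line. Choose NOT ALIVE if the line is hazy or the space is indistinct. Choose UNREADABLE for a poor frame. An embryo can be alive without visible vessels."

3. For uncertain cases, show the pointed end. A clearly edged shadow and an evenly dark shadow each favor life. Size alone is misleading, because rotting yolk also casts a big shadow.

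4. Use eggs that hatched to find the age at which the air-cell edge becomes reliably crisp, and treat earlier haziness as inconclusive. Infertile eggs also lack a crisp edge, so check earlier clips for the growing, well-defined shadow of a fertile egg.

5. Run a blind pilot on frames outside the reference set. For each volunteer, calculate the share of living embryos labeled alive and the share of dead ones labeled not alive. Calculate kappa for agreement, and compare accuracy with always answering alive. Compare cues by logistic regression against true status, accounting for volunteer and repeated frames of each egg.

The pilot matters because support comes from one other species at one facility, and the edge has not been tested alone. Expect disagreement, with some volunteers perhaps missing half the deaths.

Before any egg is discarded, have an experienced keeper candle it for halted growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting.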